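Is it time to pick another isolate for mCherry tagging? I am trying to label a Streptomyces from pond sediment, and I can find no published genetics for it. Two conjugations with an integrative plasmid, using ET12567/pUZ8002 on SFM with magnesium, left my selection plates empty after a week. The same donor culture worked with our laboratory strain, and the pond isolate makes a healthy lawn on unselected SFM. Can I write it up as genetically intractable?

Calling it intractable would blame the organism for what may be a property of your plates. SFM can support a lawn yet give zero exconjugants, and your laboratory strain only proves that the donor works.

Repeat the mating on SFM and casein starch agar side by side, with 10 mM MgCl₂ in both. A liter of the latter takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7. This change can turn empty plates into productive ones. Why it works, and for how many isolates, is unclear, which is why you keep both.

Add S17-1 as another donor on each medium. Not every Streptomyces rejects methylated DNA, and the gain can exceed tenfold. Run plasmid-free donors too, expecting no colonies.

Don't bin anything before day ten, especially shiny, creamy colonies without spores. They resemble contaminants but may be exconjugants that recover on selective agar without extra magnesium or calcium. Check by PCR that both junctions are present and the empty attachment site has disappeared.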